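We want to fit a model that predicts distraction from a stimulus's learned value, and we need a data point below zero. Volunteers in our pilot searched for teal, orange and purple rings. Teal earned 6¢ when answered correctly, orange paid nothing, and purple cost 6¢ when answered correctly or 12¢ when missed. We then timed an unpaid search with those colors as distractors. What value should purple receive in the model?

Reinforcement depends on expected payoff when correct minus expected payoff when missing. Purple gives −6 − (−12) = +6¢, so attending pays.

Set every color's errors and timeouts to zero. A negative difference then requires charging for correct answers: −6¢ with probability 0.8, otherwise +6¢, gives −3.6¢. Collect new data this way, reversing the odds for teal.

People largely keep responding, but extra misses reduce purple's practice, so always present the color with the fewest correct responses. Because skipping now pays, ask what determined earnings, and check whether those mentioning color show more purple capture.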